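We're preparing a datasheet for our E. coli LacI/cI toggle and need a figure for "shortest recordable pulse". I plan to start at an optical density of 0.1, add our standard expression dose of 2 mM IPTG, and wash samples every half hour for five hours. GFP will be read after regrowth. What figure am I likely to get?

You are asking a setting meant for a full, sustained response to detect a marginal one. Marginal responses tend to vanish under such settings, leaving what looks like a sharp limit. The usual Notch signalling reporter in the fly gut does this, showing strongly active cells while weakly active stem cells appear silent.

Your early samples are liable to look silent too. Expect something like three to four hours, which would tell readers, wrongly, that the switch cannot record anything briefer.

That figure belongs to the concentration. At 10 mM, half an hour can switch something like a third to a half of the cells, probably because the repressor is knocked out of action sooner. Replace the single time course with 15, 30, 60 and 240 minutes at each of 2, 5, 10 and 20 mM. Check growth, wash twice and regrow for several doublings. Gate against uninduced cells, since pulsed ones can be dim. On the datasheet, list a minimum for each concentration, with the fraction switched and the time since washout.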